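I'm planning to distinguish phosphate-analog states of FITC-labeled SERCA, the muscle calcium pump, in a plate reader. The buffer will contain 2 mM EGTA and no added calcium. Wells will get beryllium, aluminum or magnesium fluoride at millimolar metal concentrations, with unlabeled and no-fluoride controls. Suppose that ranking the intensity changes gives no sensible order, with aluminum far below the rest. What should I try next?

Most people would blame stray calcium for holding the pump in another state, but your EGTA takes care of that.

Consider instead that your label shares a well with a different chemical in each condition. A chemical can reduce a label's output while the thing being tracked stays the same. Curcumin does this, by an unknown route, to the tracer DiD in emulsion droplets, and the loss can be misread as reduced delivery to cells.

Your likely counterpart is aluminum fluoride, which quenches FITC heavily and apparently nonspecifically on the gastric pump. If it does so on SERCA, you would mistake a dim dye for an extreme conformation. Your controls couldn't tell you, since none pairs FITC with the complex.

So next, add each complete mixture to free dye and to denatured labeled membranes, checking pH because acid also dims fluorescein. Any response indicates interference, and you shouldn't simply subtract it. Unless aluminum passes at a fully inhibiting concentration, drop its trace and investigate that state structurally. Then compare beryllium and magnesium fluoride with real E2P phosphoenzyme, formed from Mg²⁺ and phosphate. Start with 5 mM of each and adjust for SERCA.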